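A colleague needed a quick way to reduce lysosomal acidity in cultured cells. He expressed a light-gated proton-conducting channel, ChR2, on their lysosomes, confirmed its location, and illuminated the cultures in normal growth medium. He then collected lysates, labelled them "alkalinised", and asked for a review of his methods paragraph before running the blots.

The usual reasoning is that opening a proton channel must let acid out, but it overlooks the working V-ATPase. With that pump active, ChR2 acidifies lysosomes; alkalinisation requires pump blockade, for example with bafilomycin A1. His labels may therefore be backwards.

He should repeat the experiment with lysosome-targeted NpHR3.0, a chloride pump, driven at 594 nm. Before harvesting, he should confirm that coexpressed lysosomal pHluorin brightens over a few minutes under dim 488 nm imaging. That check matters because the evidence for these directions comes from HEK293T cells alone.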